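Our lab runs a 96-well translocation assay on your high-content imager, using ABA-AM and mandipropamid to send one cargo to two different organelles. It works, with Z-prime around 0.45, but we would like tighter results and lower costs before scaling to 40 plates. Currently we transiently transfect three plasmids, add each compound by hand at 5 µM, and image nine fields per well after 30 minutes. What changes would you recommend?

Replace the transient transfection with a stable line first. Variation in the ratio of three plasmids is probably your largest source of noise, and transfection reagent is a recurring cost. Integrate the components by lentivirus or piggyBac, sort for modest cargo expression with the anchors in excess, and bank enough cells for all 40 plates. Allow about a month. If that is too long, combine the constructs, transfect one bulk batch, and freeze assay-ready aliquots.

Meanwhile, lower the ABA-AM dose. If your anchors are PYL and PYR^Mandi, 5 µM can send some cargo to the wrong organelle, because PYR^Mandi is an engineered ABA receptor that still responds weakly to ABA. Mandipropamid doesn't detectably activate PYL. Around 200 nM is a good starting point for both compounds, but the window may differ in your cells, so titrate each in threefold steps from 5 µM down to about 2 nM, reading both organelles. Choose the lowest dose that gives enough translocation with tolerable cross-activation, even if that is below the plateau for ABA-AM.

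ABA-AM is probably the costlier compound and hydrolyzes in water, so keep single-use aliquots in dry DMSO and dilute just before use in serum-free medium. Plain ABA is cheaper, though it generally needs a higher dose and more time, and the same cross-activation check.

Add compounds from a 5× intermediate plate with a dispenser or multichannel pipette, keeping DMSO constant. Run one time course at the new doses to confirm that 30 minutes is on the plateau. Then, if an endpoint is enough, fix in 4% formaldehyde for 10 to 15 minutes, after checking that localization survives. This removes the timing drift across the plate during imaging. For live reads, stagger additions to match the scan.

You can test the analysis changes today on existing images. Gate on expression, calculate the organelle-to-cytosol ratio per cell, and take the well median. Then recalculate Z-prime with three, four and six fields. Four are often enough if they contain a few hundred usable cells, which would roughly halve imaging time.

Before scaling, run three plates on separate days, aiming for Z-prime above 0.5 for each destination. If the outer wells drift, let freshly seeded plates sit at room temperature for 30 to 60 minutes before incubation.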